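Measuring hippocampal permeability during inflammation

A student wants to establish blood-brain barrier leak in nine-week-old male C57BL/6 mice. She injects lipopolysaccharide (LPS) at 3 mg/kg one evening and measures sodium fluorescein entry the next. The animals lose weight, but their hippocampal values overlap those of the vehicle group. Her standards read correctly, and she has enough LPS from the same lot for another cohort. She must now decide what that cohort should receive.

Such data arise because LPS can make a mouse ill without appreciably opening its blood-brain barrier. A larger injection seems the natural remedy, but at about 5 mg/kg, deaths may arrive along with the leak. There may be no useful single dose in between.

The better course is to lower the dose and repeat it. Mice on a 12-hour light/dark cycle receive 2 mg/kg intraperitoneally at ZT13, meaning one hour after lights-off, on two consecutive days. Fluorescein is injected 24 hours after the second dose, and serum and perfused brain are collected 45 minutes later. Uptake equals fluorescein per gram of tissue divided by fluorescein per microliter of serum.

This schedule can produce consistent leak with very few deaths. The leak accompanies persistent brain inflammation and appears to need microglia, although why repetition helps is unknown. Morning injections have little effect on hippocampal permeability.

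The evidence is limited to young males, and laboratories do not all agree. The student should therefore verify survival and separation from time-matched controls in a few animals first.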